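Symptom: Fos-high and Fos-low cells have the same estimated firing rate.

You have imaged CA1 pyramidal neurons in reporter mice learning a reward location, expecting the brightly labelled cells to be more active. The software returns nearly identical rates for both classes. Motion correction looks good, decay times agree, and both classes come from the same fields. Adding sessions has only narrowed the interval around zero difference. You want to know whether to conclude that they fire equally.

Likely cause: The software may be missing more Fos-high spikes. In slices, induced CA1 cells yield less fluorescence per action potential while decaying at a similar speed, so none of your checks excludes this bias. A tie suggests greater or differently patterned Fos-high firing.

Remedy: Image adjacent cells of each class under current clamp, with your usual indicator and delivery method. Drive counted single spikes and bursts, and compare peaks, integrals and decays. Divide the Fos-high integral per spike by the Fos-low value to obtain g. If responses are roughly linear, divide your high-to-low ratio of integrated ΔF/F per second by g, carrying through the uncertainty across mice. Quote a range if g depends on spike count. Then run these traces through your software at in vivo noise levels to compare spike recovery.

If you cannot calibrate: Report similar inferred rates and explain why true Fos-high firing may be higher. Add that this expectation comes from limited slice work in one reporter line. Inspect transient durations too, because event counts overlook longer events.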